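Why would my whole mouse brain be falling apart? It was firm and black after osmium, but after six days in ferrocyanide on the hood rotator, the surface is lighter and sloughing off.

Most likely, six days in ferrocyanide at room temperature weakened the outer tissue, and the rotator then rubbed it away. Ferrocyanide can remove deposited osmium from the surface inward, which fits the lightening, and such long exposure can itself disintegrate tissue. An osmotic mismatch or weak initial fixation could contribute.

Stop rotating now and exchange the solution for cold 0.15 M cacodylate several times, without lifting the brain. Damage mainly on protruding surfaces fits ferrocyanide overexposure or abrasion, swelling and cracks suggest a buffer problem, and softness throughout suggests poor fixation. Micro-CT will show how deep it goes, and EM of a detached flake will show whether surface membranes survived. Lost cortex won't recover, but the interior may be worth finishing.

Next time, postfix for at least 48 hours and follow a validated whole-brain protocol in full, including long buffer washes after osmium, buffered ferrocyanide for 48 to 72 hours at 4 °C, and the later osmium steps. Keep the brain stationary in a generous volume, swirling gently once or twice daily. Try it on a spare brain, inspecting daily, then compare its edge and center by EM, since cooling also slows penetration. A loose nylon mesh cradle lets you change solutions without touching the tissue.

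If the surface still fails before the center is done, switch to 1 mm slabs.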